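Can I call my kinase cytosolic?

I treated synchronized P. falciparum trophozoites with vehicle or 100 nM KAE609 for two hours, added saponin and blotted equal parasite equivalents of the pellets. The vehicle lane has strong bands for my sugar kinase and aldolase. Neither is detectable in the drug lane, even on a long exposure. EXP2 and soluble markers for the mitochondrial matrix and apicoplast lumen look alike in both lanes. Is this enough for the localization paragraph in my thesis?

Yes, your blot supports a cytosolic location, and you can write it up that way.

The result that needs caution in this assay is a band that stays behind. Cytosolic proteins do not all leave equally readily, so at 100 nM or below, one can remain partly in the pellet after aldolase has gone. Anyone wanting to assign that remainder to an organelle should compare vehicle, 100 nM and 1 µM for two hours and judge from the highest dose.

Your kinase, however, is already undetectable. Too little drug causes excess retention, and you have no retention to explain. Repeating the experiment at 1 µM would not change your reading.

Your controls also cover the other ways a band could vanish. The vehicle lane shows that the kinase survives saponin alone, EXP2 shows that you recovered the pellet, and the luminal markers argue against rupture of those two organelles.

Show both lanes with all the markers, state the dose, and report that the kinase behaves as a cytosolic protein, with no retained pool above your detection limit.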